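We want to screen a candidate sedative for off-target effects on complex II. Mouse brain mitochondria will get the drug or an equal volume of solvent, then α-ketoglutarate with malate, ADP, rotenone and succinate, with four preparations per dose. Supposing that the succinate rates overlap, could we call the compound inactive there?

Solvent effects are the usual objection, but your controls match for those. What troubles me is measuring last in a mixture that has been reacting throughout.

Retained byproducts can end up setting the pace. Films grown on graphite from flowing reagents get thinner at very slow flow, probably because iodine accumulates and destroys the reactive ingredient. Your equivalent is probably oxaloacetate, which inhibits complex II. With controls already slowed, you might clear a drug that has a real effect.

Rotenone won't protect you from the opening substrates. In brain mitochondria, α-ketoglutarate lowers the later succinate rate by 40% or more relative to glutamate, which removes oxaloacetate. Leave it out, and run every dose with 10 mM glutamate and 2 mM malate, then 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate. Judge the compound on those rates.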